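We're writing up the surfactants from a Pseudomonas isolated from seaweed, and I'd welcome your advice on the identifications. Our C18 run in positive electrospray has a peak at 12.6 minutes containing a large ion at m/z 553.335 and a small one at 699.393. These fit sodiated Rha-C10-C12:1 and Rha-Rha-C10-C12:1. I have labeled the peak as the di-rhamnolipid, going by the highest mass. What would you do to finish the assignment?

Rhamnolipids can apparently gain a rhamnose in the electrospray source as well as lose one, so the highest mass need not be the parent. Extract both ion traces. If 699.393 mirrors the dominant 553.335 and lacks its own earlier peak, relabel the compound as putative Rha-C10-C12:1 and flag the heavier ion as a probable artifact. Intensity is not proof, and the addition mechanism is only inferred. Confirm the direction by comparing retention with mono- and di-rhamnolipid standards and checking whether pure mono-rhamnolipid, at matching concentration, also gives the heavier ion.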